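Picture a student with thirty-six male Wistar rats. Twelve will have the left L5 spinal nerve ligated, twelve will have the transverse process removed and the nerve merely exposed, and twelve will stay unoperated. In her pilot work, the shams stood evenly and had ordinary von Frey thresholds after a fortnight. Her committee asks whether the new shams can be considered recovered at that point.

She should grade how strongly each rat reacts to forces well above threshold, and compare the change in shams with the change in unoperated rats. Why? A threshold tells you where withdrawal begins. After this much surgery, a rat can begin withdrawing at the usual force, stand evenly, and still react excessively to something painful. That is hyperalgesia.

So test both hind paws before surgery and at two weeks, applying each filament five times, from about 0.008 to 100 g. Give zero for nothing, one for a slight contraction, two for withdrawal, three for moving away, and four for licking or biting. Plot mean score against force. Take the area above a score of 1.2, from where the preoperative curve reaches 1.2 to the strongest filament, using the same limits both times. Subtract the first area from the second and floor at zero, but look at the signed values too.

She can say "recovered" only if the confidence interval for the left-paw difference between shams and unoperated rats excludes a meaningful excess. Reports are limited and mixed, so check this in your own animals.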